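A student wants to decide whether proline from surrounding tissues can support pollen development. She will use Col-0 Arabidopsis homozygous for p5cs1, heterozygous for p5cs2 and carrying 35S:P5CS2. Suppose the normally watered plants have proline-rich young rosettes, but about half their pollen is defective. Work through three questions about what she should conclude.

**Has she shown that a normal floral supply cannot rescue pollen?**

No. Despite the constitutive promoter, these plants have low inflorescence proline.

**How should she provide that supply?**

She should keep the lines and give 100 mM NaCl twice weekly from flowering onset until she finishes, treating wild type and untransformed mutants too, to separate salt effects from transgene effects.

**What follows?**

Floral proline reaches about the unstressed wild-type level, while pollen is neither rescued nor evidently worsened. She should base her conclusion on these plants, where low overall floral proline cannot explain the failure.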